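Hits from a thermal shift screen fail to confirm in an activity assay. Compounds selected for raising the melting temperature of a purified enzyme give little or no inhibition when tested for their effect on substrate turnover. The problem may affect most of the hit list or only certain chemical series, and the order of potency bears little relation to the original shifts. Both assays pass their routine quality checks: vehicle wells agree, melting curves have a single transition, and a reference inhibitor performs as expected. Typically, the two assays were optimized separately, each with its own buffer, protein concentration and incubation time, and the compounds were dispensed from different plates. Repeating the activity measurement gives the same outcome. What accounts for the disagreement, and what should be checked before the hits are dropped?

Most often, the compounds bind too weakly to inhibit under the activity assay's conditions, or they stabilize the enzyme without blocking catalysis. A potent reference inhibitor can pass both assays without exposing either problem.

The quickest check is to run about ten representative hits through both assays from one fresh stock, in a common buffer, with the same 30 minute preincubation. Then consider these causes in order:

1. Substrate outcompetes weak binders. Retest at or below Km, titrating compound to its solubility limit.
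2. Conditions change binding. If matching them restores inhibition, vary pH, cofactors, BSA and incubation time individually.
3. The shift is an artifact, especially if confined to greasy series. Check an unrelated protein and run dye-free melts with and without 0.01% Tween 20.
4. The source plates differ. If fresh stock resolves the disagreement, check plate maps, identity and concentration.
5. Compounds bind another site or an inactive enzyme state. Test competition with the reference inhibitor, and confirm that both assays use the same enzyme form.

Poor rank agreement alone is expected, because shifts depend on binding and unfolding thermodynamics as well as affinity. Settle remaining cases by SPR, ITC or NMR, dropping those without specific binding. Confirmed binders that don't inhibit may still be useful as probes or degrader starting points.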